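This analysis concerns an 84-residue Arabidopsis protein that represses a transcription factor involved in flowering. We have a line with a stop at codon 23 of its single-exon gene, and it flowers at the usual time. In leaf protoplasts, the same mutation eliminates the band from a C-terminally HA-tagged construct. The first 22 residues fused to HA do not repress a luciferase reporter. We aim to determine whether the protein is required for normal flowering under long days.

The deciding comparison will be between the untagged codon 23 allele and an allele that makes no peptide. The plants may still make 22 residues, which the blot cannot detect because translation ends before HA. A peptide this short can be fully active yet fail with nine tag residues attached, so the inactive fusion does not establish a null.

1. We will list all possible products, including the upstream peptide and proteins from downstream in-frame starts.
2. We will build a null by deleting the coding sequence while sparing overlapping genes. For reporter work, we will instead place a stop at codon 2 and remove downstream starts, keeping the RNA nearly unchanged.
3. We will transfect untagged wild type, the exact untagged codon 23 allele, the null and empty vector side by side, normalizing luciferase to a cotransfected control.
4. Provided wild type and null separate clearly, we will calculate retained activity as (null − mutant)/(null − wild type). A value near zero will support loss of repression, while a value near or above one will indicate retention.
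5. We will use results from the HA fragment only if it matches its otherwise identical untagged counterpart. Moving or exchanging the tag will not satisfy this requirement.
6. We will score flowering in wild-type, truncation and deletion plants together. If only deletion plants are abnormal, we will test rescue with the untagged fragment. If they are also normal, we will call the protein dispensable for flowering time under these conditions.

Evidence for this kind of hidden activity is limited, and its frequency is unknown, so our own comparison will decide. Interim reports will state that truncation at codon 23 caused no detectable flowering defect, that the remaining peptide may be active, and that the requirement for the protein is unresolved.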